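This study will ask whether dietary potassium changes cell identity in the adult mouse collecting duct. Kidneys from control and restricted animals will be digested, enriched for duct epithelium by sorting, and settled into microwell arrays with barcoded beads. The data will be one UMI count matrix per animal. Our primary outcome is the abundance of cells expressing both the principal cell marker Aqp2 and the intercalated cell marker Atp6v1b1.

Mixed clusters will be treated as suspected doublets. Well occupancy statistics describe independent arrivals, but two attached duct cells settle as one particle. Because estimates in sorted epithelia can reach about 30%, the array's nominal rate will not serve as an upper limit.

Before integration, we will cluster each animal, score cell cycle, and retain proliferating populations. We will construct a reference doublet as (P + I) / 2, where P and I are the mean normalized principal and intercalated profiles.

Exclusion as putative doublets will require all of the following. The candidate correlates with this reference at 0.99 or more, exceeding its correlation with P or I. It surpasses both parents in UMIs and detected genes. It lacks specific markers. It is enriched for DoubletFinder calls at an expected rate of 20%, with pN = 0.25 and pK tuned per sample. A second pass on merged, cleaned data will use 10%.

These thresholds are provisional, and diet could itself alter how readily tubules digest. Any retained intermediate will therefore be checked with a second dissociation protocol and by staining intact sections with a membrane counterstain.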